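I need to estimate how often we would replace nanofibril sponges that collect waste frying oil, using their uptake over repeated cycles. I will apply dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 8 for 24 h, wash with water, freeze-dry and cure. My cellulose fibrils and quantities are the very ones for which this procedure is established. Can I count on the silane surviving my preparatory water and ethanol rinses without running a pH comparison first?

Yes. With those fibrils and that procedure, pH 8 gives a positively charged product that holds its silane through both rinses. The traditional pH 4 leaves next to none, so a comparison would only use up reagent. Expect some particles about 10 µm in size.

Service life comes from your cycling measurements, so record grams of oil per gram of dry sponge on each use. Go ahead at pH 8, with a 2 h room-temperature premix, and schedule replacement just before uptake drops below what you need.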